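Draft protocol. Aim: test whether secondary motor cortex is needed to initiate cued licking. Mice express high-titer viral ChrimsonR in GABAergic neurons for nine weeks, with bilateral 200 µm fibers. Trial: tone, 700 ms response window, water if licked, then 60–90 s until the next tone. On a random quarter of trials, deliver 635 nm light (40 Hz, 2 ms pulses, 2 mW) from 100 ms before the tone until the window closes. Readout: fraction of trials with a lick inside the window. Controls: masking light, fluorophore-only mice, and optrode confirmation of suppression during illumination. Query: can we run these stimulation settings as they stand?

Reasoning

Silencing cortex through its interneurons requires that they keep responding throughout the light. ChrimsonR closes more slowly than the fastest opsins, so spiking may not follow every pulse at 40 Hz, but the aim here is sustained inhibition, for which lingering current is acceptable. Strong expression after nine weeks could favor depolarization block, yet 2 ms pulses in an 800 ms train make that a modest risk, and the optrode recordings directly test whether suppression lasts.

The next concern is what happens when the light ends. An abrupt offset can produce rebound firing, which in motor cortex could itself trigger licking. That would matter if late licks counted or if illumination ended before the animal had to respond. Here the light continues until the window closes, so rebound licks fall outside the readout. The following tone is at least a minute away, leaving ample time for ordinary rebound and opsin desensitization to subside, and random assignment spreads any remaining carryover across both trial types.

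Heating is also unlikely to matter. The duty cycle is 8 percent, so 2 mW pulses average only 0.16 mW during the train, at a wavelength that tissue absorbs weakly. Red light can reach the retina and act as a cue or distraction, but the masking light and fluorophore-only mice address that possibility. Finally, the 100 ms lead should be sufficient, since local inhibition normally takes hold within tens of milliseconds.

None of these concerns is likely to distort the fraction of trials with a lick inside the window. The settings can be run as they stand, with good confidence and with the controls already planned.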